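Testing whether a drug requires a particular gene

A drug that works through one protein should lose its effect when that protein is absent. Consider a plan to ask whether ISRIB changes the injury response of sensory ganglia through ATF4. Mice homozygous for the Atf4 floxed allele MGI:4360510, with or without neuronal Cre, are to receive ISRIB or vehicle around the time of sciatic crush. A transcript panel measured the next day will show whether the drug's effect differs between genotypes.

This design requires one group that makes ATF4 normally, and Cre-negative homozygotes of this line should be presumed not to. At least one colony yields homozygotes with no detectable ATF4 induction in crushed-nerve ganglia, even in the absence of Cre. All four groups would then be deficient, and any ATF4-dependent action of ISRIB would be missed.

Establish the protein's presence before dosing. Collect ganglia from about three Cre-negative homozygotes and three wild-type littermates, both without injury and 24 hours after crush. Blot for ATF4, with p-c-Jun as independent evidence of injury, and interpret the result only when wild types give an unmistakable band. A transcript panel is a poor substitute. Deficient ganglia show reduced induction of Chac1 and Eif4ebp1 but still induce Ddit3 and Ppp1r15a.

Where homozygotes match wild types, confirm loss after Cre and retain the original design. Where the protein is confirmed missing, homozygotes can be treated as body-wide deficient animals, though they cannot locate an effect in neurons. In that case, give ISRIB and vehicle to both homozygotes and true wild types, and compare the drug's effect between them.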